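Enzyme digestion is meant to identify the sugar at the end of a chain by removing it. Bovine testis galactosidase, however, leaves galactose in place when it caps another galactose, as in zebrafish eggs. An unchanged chain can thus contain the very sugar sought.

Lineage PCR is meant to find related Listeria isolates, but some members of a clone lack the marker, probably through deletion by mobile elements, and are wrongly excluded. Both negatives establish only that one recognisable feature is missing.

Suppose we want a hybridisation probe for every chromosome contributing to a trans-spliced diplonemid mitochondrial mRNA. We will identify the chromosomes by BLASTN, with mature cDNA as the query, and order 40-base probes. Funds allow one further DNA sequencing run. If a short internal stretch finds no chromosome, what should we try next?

This search also has a single way of recognising its target, and more sampling cannot reveal a form that it rejects. BLASTN corresponds to the enzyme or PCR, and the stretch may be an unrecognised member of a module already found. We could spend the run pursuing an imaginary chromosome.

Unlike the Listeria case, this one may need no further sequencing. Diplonemid module ends are often so densely edited, A to I and C to U, that alignments stop short. Recode G as A and T as C in the stretch and both neighbours' genomic flanks, then extend. Restore the bases to check the direction of each change. If the extension fits, the existing chromosomes suffice and no extra probe is needed.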